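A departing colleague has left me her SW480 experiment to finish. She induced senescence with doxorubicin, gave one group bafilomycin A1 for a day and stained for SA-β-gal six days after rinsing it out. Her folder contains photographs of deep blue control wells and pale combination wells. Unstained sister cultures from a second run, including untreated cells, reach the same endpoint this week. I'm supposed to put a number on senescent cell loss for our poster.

A quick tally would credit bafilomycin with removing cells that may still be sitting in the dish. The drug can silence this lysosomal stain for a week after rinsing, so blue color cannot be part of my definition.

I'll give sister wells EdU for 24 hours and count unlabeled cells whose size and p21 both exceed the untreated 95th percentiles. Other dishes I'll count, fix in 70% ethanol and stain with propidium iodide plus RNase. Taking untreated G1 as 2C, I'll find the proportion of intact single cells above 4C, giants included. Multiplying each proportion by total cells gives the numbers per dish that a claim of loss needs. Secreted IL-8 and VEGF per cell and a death assay will help me interpret them.

This interference is known mainly from one line at one dose, and ploidy is just a proxy, so I'll check my scores against staining in the doxorubicin-only group. If the large, arrested cells persist in the pale group, the poster cannot claim clearance.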